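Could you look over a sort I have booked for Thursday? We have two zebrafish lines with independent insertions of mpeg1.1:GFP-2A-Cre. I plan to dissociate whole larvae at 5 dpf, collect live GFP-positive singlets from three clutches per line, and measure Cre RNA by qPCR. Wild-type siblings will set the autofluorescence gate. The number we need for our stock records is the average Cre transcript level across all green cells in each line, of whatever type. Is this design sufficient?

Yes, keep your booking. Extra evidence of identity is needed when such a sort is interpreted as macrophages, because metaphocytes, dendritic-like cells, NK-like cells and neutrophils express *mpeg1.1* too. Your quantity covers every green cell, so all of them belong in the sample, and a second macrophage marker would discard cells you want. Use identical dissociation and gates for both lines, include controls without reverse transcriptase, and normalize Cre to stable reference genes. Treat clutches as replicates, and record the result as expression in GFP-positive cells.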